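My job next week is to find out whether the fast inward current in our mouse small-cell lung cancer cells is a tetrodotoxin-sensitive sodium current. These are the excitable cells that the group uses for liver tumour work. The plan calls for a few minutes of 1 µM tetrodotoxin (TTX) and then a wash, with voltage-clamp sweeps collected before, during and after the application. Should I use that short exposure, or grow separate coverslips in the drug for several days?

The essential step is to compare sweeps taken while TTX is in the bath with the same cell's baseline. The plan already provides both.

I would worry about the wash if I were going to grow these cells afterwards and call them silenced. In excitable mouse lines of this cancer, a day of TTX followed by washout raises liver tumour burden and can raise colony numbers, even though continuous block suppresses colonies. Those assays take place after the drug has gone. My measurement takes place during the block, so that problem cannot arise.

I'll obtain a stable baseline, perfuse TTX until the response levels off, and repeat the same voltage steps. Subtracting the TTX traces from the baseline traces will give me the sensitive current. Then I'll wash and look for recovery, which helps distinguish block from a deteriorating recording.

Days of incubation would only cost me the comparison within each cell. I'll use the short exposure and identify a fast inward current that disappears in TTX as a sodium current.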